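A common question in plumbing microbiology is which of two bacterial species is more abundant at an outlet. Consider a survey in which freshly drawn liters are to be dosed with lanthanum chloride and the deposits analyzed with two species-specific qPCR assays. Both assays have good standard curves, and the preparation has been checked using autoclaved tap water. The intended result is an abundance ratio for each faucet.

The ratio in a deposit represents the water only after each organism's recovery has been accounted for. Recoveries from autoclaved water are unsuitable, because in fresh tap water lanthanum by itself can fail to concentrate either species. Bringing the pH to a value between 7 and 9 does not restore capture.

Each sample should therefore receive 20 mM sodium bicarbonate (1.68 g per liter), followed by 0.2 mM LaCl₃. After 20 minutes of mixing and 60 of settling, the upper 90% is withdrawn and the remainder homogenized.

Bicarbonate helps unequally. One species may be captured almost completely while another loses half or more, making equal populations appear severalfold different. As supporting data are sparse, both organisms must be spiked into the actual, non-autoclaved supply and processed in replicate. For each, overall recovery R is the number of copies in the floc divided by the number from an equal spike extracted directly. With floc readings N expressed as cell equivalents, the corrected ratio is (N_A / R_A) / (N_B / R_B). If either organism is captured poorly, membrane filtration is preferable.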